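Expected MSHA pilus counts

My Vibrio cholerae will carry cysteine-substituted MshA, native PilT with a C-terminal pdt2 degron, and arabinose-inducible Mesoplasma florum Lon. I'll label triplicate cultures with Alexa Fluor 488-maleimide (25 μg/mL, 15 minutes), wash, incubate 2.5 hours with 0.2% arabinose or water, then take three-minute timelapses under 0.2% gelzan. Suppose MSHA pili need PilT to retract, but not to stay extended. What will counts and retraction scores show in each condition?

I start with the order of events. The cells build their pili with PilT present, those pili are labelled, and only then is Lon induced. The experiment therefore follows existing pili as PilT disappears, and on your premise they should stay out but lose the ability to retract.

Could the label be lost over 2.5 hours? The dye is covalently attached, and retracted pilin can be reused in fluorescent filaments. Growth matters more, since each division shares labelled material between daughters and new pilin is dark. In seawater or buffer that should be minor. In rich medium, several doublings could dim pili and lower visible counts in both conditions, so I would use a non-growth medium and compare against the matched water control.

I also wonder whether the degron gives a clean contrast. The tag could impair PilT, or some PilT could survive induction. However, 2.5 hours is a generous interval for this degradation system, and retraction in the water control directly checks that the tagged motor works. A few residual events after induction seem likelier than failed depletion.

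I expect both conditions to retain labelled pili at broadly similar counts, probably several per cell in the first frame. Water-treated cells should show retraction during the timelapse and may lose some pili as it runs. Arabinose-treated cells should show few or no retractions, with their counts holding steady. The clear difference will be in retraction scores, with no loss of pili caused by PilT depletion.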